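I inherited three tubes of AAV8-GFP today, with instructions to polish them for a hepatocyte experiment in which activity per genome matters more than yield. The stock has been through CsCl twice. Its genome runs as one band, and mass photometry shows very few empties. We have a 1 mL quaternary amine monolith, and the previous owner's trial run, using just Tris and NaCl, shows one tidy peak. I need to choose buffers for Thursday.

What could all these checks miss? Capsids with the acidic VP1-unique region turned outward have the usual genome, mass, and density. Without magnesium, they also largely coelute with ordinary AAV8. I cannot take that tidy peak as proof of uniformity, or fix it by shaving its tail.

So I need 10 mM MgCl₂ throughout the gradient. I cannot assume 2 mM would do. My A buffer will also contain 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188, and B will add 1 M NaCl. I will dilute the stock in A made without magnesium, equilibrate and wash in complete A, and climb to about 250 mM salt.

Anything peaking after the main full population stays out of my pool. I will have neutralizer ready, because days at high pH make normal capsids elute later too.

Afterward, I will reinject both fractions and check VP1 exposure by native immunoblot. I expect only a small potency gain, and the evidence comes from one cell line, so I will test several equal genome doses in our hepatocytes.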